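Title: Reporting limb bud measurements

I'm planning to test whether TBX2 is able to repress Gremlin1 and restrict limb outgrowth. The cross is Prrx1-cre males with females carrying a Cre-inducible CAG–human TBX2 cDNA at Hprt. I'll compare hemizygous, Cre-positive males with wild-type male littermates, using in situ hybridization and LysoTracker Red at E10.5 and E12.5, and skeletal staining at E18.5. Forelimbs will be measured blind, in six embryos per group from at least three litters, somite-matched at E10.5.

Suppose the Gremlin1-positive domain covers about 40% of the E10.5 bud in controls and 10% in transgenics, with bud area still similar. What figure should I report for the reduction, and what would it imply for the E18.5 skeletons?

The domain falls from 40% to 10% of the bud, and (40 − 10)/40 is 75%. Since the buds are somite-matched and similar in area, delay or general tissue loss is an unlikely explanation.

CAG may drive TBX2 well above normal levels. That would matter for a claim about what endogenous Tbx2 does, but you are asking whether TBX2 is able to repress Gremlin1, and forced expression is an appropriate test of that.

Gremlin1 antagonizes BMPs, thereby maintaining FGF production in the apical ectodermal ridge and its feedback loop with Shh. Losing most of the domain this early should weaken that loop, curtail outgrowth and probably increase LysoTracker staining. Normal bud size at E10.5 fits repression preceding the growth defect, with distal elements likely to suffer most.

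Report a 75% reduction in the relative area of the Gremlin1 domain (30 percentage points) on TBX2 overexpression, with a confidence interval calculated across embryos. At E18.5, expect shorter forelimbs with missing or fused digits and probably reduced forearm bones, although the staining must establish the severity.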